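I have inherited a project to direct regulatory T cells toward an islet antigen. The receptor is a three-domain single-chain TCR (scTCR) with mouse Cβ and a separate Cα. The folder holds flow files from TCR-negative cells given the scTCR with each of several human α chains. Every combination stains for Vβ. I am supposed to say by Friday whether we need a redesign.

Plots like these arise when α has only one available partner, so nearly any α escorts the scTCR outward. Our regulatory cells will also contain β and supplied Cα. I should judge what survives those competitors, which could be severalfold less.

I will repeat the transfections with a full-length, nonparental β from another Vβ family. Using our receptor's Vβ fluorescence, I will divide that signal by the scTCR-plus-Cα signal, first subtracting scTCR alone from both. No validated threshold exists, so I need replicates. I also want multimer binding to stay strong with α and Cα together, with and without β.

Surface staining will not tell me whether Vα gets replaced. For that I need a CDR3α point mutant that expresses with Cα but binds no multimer. Any binding regained with parental α reveals replacement.

Experience with this approach is slight, so I will check primary cells too, with mutant plus Cα as background. On Friday I will say that redesign is premature.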